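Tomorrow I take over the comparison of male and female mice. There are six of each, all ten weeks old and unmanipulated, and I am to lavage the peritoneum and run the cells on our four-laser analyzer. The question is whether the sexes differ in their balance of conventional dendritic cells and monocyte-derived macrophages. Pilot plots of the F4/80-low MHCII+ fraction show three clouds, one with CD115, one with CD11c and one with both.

The third cloud could decide my answer. It holds both macrophages and apparent dendritic cells, so handing it to the macrophages on the strength of CD115 would push both sides of my ratio the wrong way. Adding CD64 or CD206 would not settle it.

I will keep the surface stain cold, then fix and permeabilize for RELMα, with a matched fluorescence-minus-one control to place the gate. Let M be the CD115-only count, C the CD11c-only count, D the count with both, and p the RELMα+ share of D. My macrophage-to-dendritic-cell ratio is then (M + pD) / (C + (1 − p)D). I must measure p mouse by mouse, since a shared value could conceal a sex difference.

The CD115-only cloud should show RELMα staining, and the CD11c-only cloud should have essentially none. If they blur together, I will calculate bounds with p at 0 and 1. Ly6C+ cells in the RELMα− share are probably maturing monocytes. Evidence for the split is modest, and testing Flt3L dependence would strengthen my dendritic cell assignment.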